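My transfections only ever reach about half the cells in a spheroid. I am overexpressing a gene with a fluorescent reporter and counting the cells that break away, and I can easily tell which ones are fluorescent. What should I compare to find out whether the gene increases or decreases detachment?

Compare against separate spheroids transfected with the reporter alone, at matching size and efficiency. Work out the fraction detached among all cells, fluorescent cells and dark cells, then subtract the equivalent control fraction from each. Report the total first, followed by the group responsible.

It is tempting to use the dark cells in the same spheroid as your control, but they are exposed to their expressing neighbors and can show most of the phenotype. A gene that increases detachment would then appear to decrease it, so even the direction of your conclusion would be wrong.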